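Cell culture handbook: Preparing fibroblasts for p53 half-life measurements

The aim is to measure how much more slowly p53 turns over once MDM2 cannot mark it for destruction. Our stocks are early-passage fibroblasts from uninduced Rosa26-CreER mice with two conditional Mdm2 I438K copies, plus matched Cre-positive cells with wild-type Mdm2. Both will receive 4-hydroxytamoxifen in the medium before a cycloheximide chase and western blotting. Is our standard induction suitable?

These decay curves come from cells switched in the dish.

1. Check how the inducer is delivered. Adult I438K mice need subcutaneous tamoxifen, which switches efficiently without the severe gut injury that intraperitoneal dosing in oil causes in mutants. Healthy injected controls cannot reveal that dependence, so similar lines that sicken need routes compared before being called lethal. Cultures involve no injection route.

2. Treat both genotypes alike, so that drug exposure is matched, and confirm recombination as usual.

3. Keep the standard induction and start the chase, because switched fibroblasts grow normally when unstressed.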